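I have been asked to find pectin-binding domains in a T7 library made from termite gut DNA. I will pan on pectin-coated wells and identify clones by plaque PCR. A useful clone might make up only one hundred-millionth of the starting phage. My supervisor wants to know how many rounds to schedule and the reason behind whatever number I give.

I'll advise at least six. On mucin, a fucose-binding T7 clone this rare needs six or more rounds to reach roughly 10%, so plaques picked after three or four would probably miss it. I can explain that sampling problem, but why the rise is so slow is unknown, and the rate on pectin isn't established. I'll therefore dilute a known pectin binder into insertless phage at several ratios, down to one in 10⁸, and track it by plaque PCR each round. I'm scheduling eight rounds, extended if that control takes longer to reach 10%.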